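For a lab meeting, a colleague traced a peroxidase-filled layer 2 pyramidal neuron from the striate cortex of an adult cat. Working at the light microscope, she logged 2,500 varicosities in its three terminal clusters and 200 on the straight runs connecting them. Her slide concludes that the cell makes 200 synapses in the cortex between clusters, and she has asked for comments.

That figure should be about 110. Only around half the varicosities on connecting runs make synapses, and the remainder enclose mitochondria but no vesicles. Within clusters, almost all are synaptic, so her 2,500 can stand. She should weight each compartment separately, using 2,500 × 1 and 200 × 0.55. Her total hardly moves, but the claim on her slide nearly halves. Because support for 0.55 is limited, she should also show 80 to 140, from fractions of 0.4 and 0.7, and check by serial electron microscopy if possible.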